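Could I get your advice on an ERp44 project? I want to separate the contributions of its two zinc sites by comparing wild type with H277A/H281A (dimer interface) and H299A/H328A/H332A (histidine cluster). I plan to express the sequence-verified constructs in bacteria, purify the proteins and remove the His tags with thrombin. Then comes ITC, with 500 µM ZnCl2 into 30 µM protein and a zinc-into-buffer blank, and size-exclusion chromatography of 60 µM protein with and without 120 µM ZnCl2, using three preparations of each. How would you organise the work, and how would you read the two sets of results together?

One of your sites lies between two subunits, so the ITC heat will include dimerisation as well as zinc binding. Does that spoil the comparison? It would matter if you wanted intrinsic constants for each site, but apparent affinities and stoichiometries are enough to assign their roles, and the column reports dimerisation separately.

The amounts look right. One zinc per cluster plus one shared per dimer makes 1.5 per monomer. A typical titration at your concentrations reaches roughly three equivalents, and your column samples contain two.

I'd confirm tag removal, strip residual metal, and dialyse everything into the same chelator-free buffer. Run the zinc-free columns first to check that both mutants elute like wild-type monomer. Then split each preparation between blank-subtracted ITC and chromatography with zinc, starting with wild type.

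Wild type should bind zinc and elute earlier. I'd expect H277A/H281A to retain tight binding, at nearer one zinc per monomer, while staying monomeric. That would mean the cluster binds zinc on its own and the interface histidines are needed to pair the subunits.

The cluster mutant should lose much of the tight binding, and its elution then tells you how the sites relate. If it still dimerises, the interface can work independently. If it stays monomeric despite having H277 and H281, that supports an ordered mechanism, in which zinc at the cluster prepares the protein for bridging.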